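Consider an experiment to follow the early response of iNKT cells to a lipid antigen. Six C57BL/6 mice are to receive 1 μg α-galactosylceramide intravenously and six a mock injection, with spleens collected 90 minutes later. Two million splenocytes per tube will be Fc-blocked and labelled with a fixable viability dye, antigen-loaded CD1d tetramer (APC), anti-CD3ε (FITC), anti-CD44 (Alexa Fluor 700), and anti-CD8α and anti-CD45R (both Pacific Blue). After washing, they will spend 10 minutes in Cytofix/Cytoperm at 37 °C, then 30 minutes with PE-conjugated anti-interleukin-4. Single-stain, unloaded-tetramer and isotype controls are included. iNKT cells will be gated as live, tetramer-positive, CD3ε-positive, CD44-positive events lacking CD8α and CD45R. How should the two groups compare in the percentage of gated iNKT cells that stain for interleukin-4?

The α-galactosylceramide group should have a much higher percentage of interleukin-4-positive iNKT cells. As a rough estimate, expect tens of percent, against a few percent or less in the mock-injected mice.

Intravenous lipid reaches the spleen within minutes and is presented on CD1d. Because iNKT cells already carry interleukin-4 transcripts, they start making the protein quickly, and 90 minutes falls near their early peak. Enough is inside the cells to stain directly, without restimulation. Resting cells contain very little, so the mock group should sit close to the isotype control. Activated cells will have begun to internalise their T-cell receptors, but most should still bind enough tetramer to be gated this early.

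Fixation at 37 °C might seem a threat to the surface staining. To change the comparison, however, it would have to erase the gate or selectively remove the responding cells from it. The tetramer and surface antibodies are bound before fixation, so later changes to their epitopes matter little. APC and the small organic dyes tolerate ten minutes of formaldehyde well, and PE is added afterwards. Any slight dimming will be shared by both groups and cannot create or hide a difference this large.

With six mice per group, the separation should be clear, with a distinct interleukin-4-positive population appearing only in the animals given the lipid.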